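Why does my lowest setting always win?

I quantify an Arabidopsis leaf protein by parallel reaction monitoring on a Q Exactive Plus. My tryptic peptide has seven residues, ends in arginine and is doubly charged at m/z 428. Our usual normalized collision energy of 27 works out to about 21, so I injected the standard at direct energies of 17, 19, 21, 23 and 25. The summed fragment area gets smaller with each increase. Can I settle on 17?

**Best answer:** Curves like this arise when every tested energy lies above the optimum. A short peptide with a mobile proton cleaves very easily, and additional energy probably just breaks up the fragments you want to measure. On your instrument, short, doubly charged peptides ending in arginine near m/z 400-460 tend to give most signal at a direct energy of 10-12. That is around half the converted value, so 17 is probably still too high.

Run a new series from the lowest available setting: 10, 12, 14 and onward until the loss is obvious. Graph the ten or so strongest fragments separately and as a sum. Your lowest setting may well win again. In that case, write that the maximum is at the instrument limit and that the true optimum may be lower.

Next, find an interference-free quantifier in leaf digest and take the energy from its curve, making sure the qualifiers still give usable ion ratios. This guidance comes from few peptides, so confirm your choice against normalized energy 27 in triplicate.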